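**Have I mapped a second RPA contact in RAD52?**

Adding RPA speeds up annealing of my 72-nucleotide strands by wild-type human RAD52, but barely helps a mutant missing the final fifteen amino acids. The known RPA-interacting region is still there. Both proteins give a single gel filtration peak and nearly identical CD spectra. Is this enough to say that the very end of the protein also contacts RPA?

**Best answer:** Not yet, because your deletion may just produce more closed rings. Compared with open RAD52 rings, these can be unresponsive to RPA and bind ssDNA roughly an order of magnitude more weakly. CD, SDS-PAGE and intact mass miss the difference, and a single sizing peak cannot exclude it.

Experience varies among labs, with some preparations wholly closed, so test yours. Run both proteins over a high-resolution cation exchanger and identify the peaks by EM class averaging. Repeat the assay with the earlier-eluting open pools at equal ring concentrations. Restored stimulation points to ring opening. A lasting defect calls for a direct RPA-binding test.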